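Someone tracing young cortical neurons would naturally assume that tracer placed in a descending pathway marks every cell of the descending class. Small injections actually miss the earliest-born group, which is then filed under the wrong projection type.

Likewise, an activation reporter in newly damaged mouse hearts misses most activated fibroblasts, probably because it develops slowly, so they are collected as negatives. Both methods mistake "not reached" for "not a member".

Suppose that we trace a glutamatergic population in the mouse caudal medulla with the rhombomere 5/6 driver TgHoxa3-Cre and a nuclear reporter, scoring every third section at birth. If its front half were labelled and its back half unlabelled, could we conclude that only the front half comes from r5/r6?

This reads a label's edge as a lineage's edge, and incomplete reach always makes a lineage look too small.

| Case | Tool | Overlooked cells |
|---|---|---|
| Cortex | Tracer | Earliest-born neurons |
| Heart | Reporter | Activated but dark fibroblasts |
| Medulla | Cre driver | Possibly the back half |

We might invent a second origin outside r5/r6.

TgHoxa3-Cre misses caudal r6, whereas MafB-Cre covers all of r6. Cross both and Egr2-Cre (r3 and r5) separately to the reporter, verify their boundaries at E11.5, and score each half. If only MafB-Cre labels the back half, suspect caudal r6 and check for late Cre expression. Assign it elsewhere only if MafB-Cre, with full coverage confirmed, leaves it unlabelled too.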